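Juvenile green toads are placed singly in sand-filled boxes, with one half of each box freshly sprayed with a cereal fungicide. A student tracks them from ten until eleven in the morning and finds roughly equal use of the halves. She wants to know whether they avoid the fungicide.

Toads may sit still initially and select resting places later. Let p be the treated fraction of the first hour, and q that of the next 23. Ignoring boundary time, daily occupancy is

D = (p + 23q) / 24.

Even if p is exactly 0.5, D can lie anywhere from about 2% to 98%. Thus no confidence interval for p rules out strong avoidance, and her result is inconclusive.

She must measure q. She should record for 24 hours, using infrared after dark, score every 15 to 60 minutes, and compare the toads' daily fractions with 0.5.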